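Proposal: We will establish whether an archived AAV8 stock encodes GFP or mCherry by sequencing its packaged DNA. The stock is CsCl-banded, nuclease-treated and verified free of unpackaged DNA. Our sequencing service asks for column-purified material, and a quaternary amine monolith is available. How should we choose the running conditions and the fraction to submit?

Review: Free plasmid would be most people's worry, but your stock is verified clear of it.

You will also be treating a peak as one substance, and close relatives that travel together can inflate its apparent purity. AAV8 has such a relative, a full capsid with its VP1 N-terminus outside, apparently less potent and inseparable in CsCl. It elutes as a late peak with 10 mM MgCl₂ and mostly joins the main peak without magnesium.

To mislead you, however, it would have to differ in what you are measuring, and it carries the same genome. Any mixture of the two forms will identify the same reporter. Use your routine buffer and salt gradient, collect the whole full-capsid peak, and send it for sequencing.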